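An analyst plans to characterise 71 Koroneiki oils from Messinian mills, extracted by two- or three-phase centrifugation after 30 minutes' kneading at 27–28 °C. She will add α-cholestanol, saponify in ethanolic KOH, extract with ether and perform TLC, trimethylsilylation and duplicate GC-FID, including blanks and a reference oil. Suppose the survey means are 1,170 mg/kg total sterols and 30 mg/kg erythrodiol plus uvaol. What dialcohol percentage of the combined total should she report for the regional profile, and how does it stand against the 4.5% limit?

Saponification frees esterified sterols and triterpene dialcohols, TLC isolates them, and GC-FID quantifies their silyl ethers against α-cholestanol. Erythrodiol plus uvaol is then expressed as a percentage of sterols and dialcohols together.

The extra water in three-phase decanting could alter that ratio only if it extracted these compounds appreciably. Unlike polar phenols, both classes are practically insoluble in water and stay in the oil, so the two mill types can be pooled.

The result is 100 × 30/(1,170 + 30) = **2.5%**. This is two percentage points below the 4.5% maximum, so the regional profile comfortably meets the limit.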